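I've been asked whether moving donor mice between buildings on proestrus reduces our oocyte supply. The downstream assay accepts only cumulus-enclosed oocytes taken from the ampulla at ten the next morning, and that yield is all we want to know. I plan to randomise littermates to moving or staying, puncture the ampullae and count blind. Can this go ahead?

A stressor followed by one fixed collection makes me pause, because a single late look misses things that have come and gone. Some stressed mice apparently ovulate early, and their oocytes are past the ampulla by morning. Anyone scoring failure to ovulate would have to search the whole oviduct.

But that error requires me to interpret an empty ampulla as no ovulation, and I'm only measuring usable supply. Moving may well shift some animals' timing. Whether their oocytes have passed through or were never released, the assay gets none, and zero is the correct entry.

I'll run it as written, and report ampullary oocytes per donor at ten o'clock.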